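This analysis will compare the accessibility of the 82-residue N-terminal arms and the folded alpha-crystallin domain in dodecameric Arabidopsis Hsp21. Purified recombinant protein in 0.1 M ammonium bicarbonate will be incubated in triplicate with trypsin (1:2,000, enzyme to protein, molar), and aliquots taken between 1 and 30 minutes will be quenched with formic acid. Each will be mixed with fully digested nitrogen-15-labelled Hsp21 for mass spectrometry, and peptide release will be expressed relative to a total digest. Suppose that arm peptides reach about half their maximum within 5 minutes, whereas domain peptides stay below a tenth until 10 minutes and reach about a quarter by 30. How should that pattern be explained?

Trypsin needs a stretch of chain that is both exposed and flexible enough to enter its active site, so release rates mainly report local disorder and protection. Your labelled standard and total digest correct for differences in how well the peptides ionise, which makes the comparison between regions meaningful.

The main thing to consider is whether cutting breaks up the dodecamer, since the arms can contribute to assembly. To explain your contrast, though, a few initial cuts would have to dismantle most complexes and expose previously buried arms within the first few minutes. That is unlikely to dominate. The protein starts assembled, there is only one trypsin per roughly 170 dodecamers, and the oligomer is also held together by domain contacts and C-terminal tails. Arm peptides appearing promptly, while the domain remains largely intact, are what you would expect from sites available at the outset. Disassembly or loosening matters more at later times, when most subunits have been cut. Natural subunit exchange could contribute too, but it is part of the protein's normal behaviour in solution.

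A smaller concern is that releasing an internal peptide takes two cuts, and neighbouring residues affect cleavage rates. This can make individual peptides misleading, but it is unlikely to produce a consistent difference across several peptides from each region. Yours is roughly an order of magnitude in rate, comparing half release in 5 minutes with a quarter in 30.

The best explanation is that the N-terminal arms are flexible and accessible in the dodecamer, at least transiently, while the alpha-crystallin domain is protected by its fold and subunit contacts. The slow domain release probably reflects occasional local unfolding, helped later by earlier cleavage, so give the early points the most weight. The pattern does not require all twelve arms to be outside the complex at once.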